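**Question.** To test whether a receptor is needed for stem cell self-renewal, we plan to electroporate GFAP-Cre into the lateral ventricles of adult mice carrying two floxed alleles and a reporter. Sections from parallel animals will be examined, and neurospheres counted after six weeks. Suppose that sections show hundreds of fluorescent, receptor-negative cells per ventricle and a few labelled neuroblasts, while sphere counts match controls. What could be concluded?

**Model answer.** Failed electroporation is the obvious worry, but hundreds of labelled cells lacking the receptor dispose of it.

The difficulty is that deletion is verified in one set of cells while function may be measured in another. Whenever unaltered cells can supply the output, a manipulation looks less important than it is. Such contributors are easy to overlook when they are dark: human neurons grafted into mice can switch off their fluorescent marker, so recording only glowing cells may understate what the graft can do.

Here the unseen contributors are sphere-forming cells with intact receptor genes. They would give normal counts even if the receptor were essential, so calling it dispensable would be unjustified.

Adult ventricular electroporation essentially misses this lineage despite the GFAP promoter, probably because delivery favours the ependymal layer. The neuroblasts offer no reassurance, since the electroporated population makes a few neurons yet forms only transient 5–10-cell clusters in culture. Repeat the deletion with GFAP-CreERT2 and tamoxifen, piloting about three mice. Confirm receptor loss in labelled cells, then compare full-sized labelled spheres and their passaging with induced controls that retain the gene.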